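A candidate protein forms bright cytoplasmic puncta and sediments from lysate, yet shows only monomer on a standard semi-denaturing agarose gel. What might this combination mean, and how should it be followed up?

My best bet is an assembly that isn't SDS-resistant, such as a condensate or an amorphous aggregate. Puncta and sedimentation show that the protein is in something large, whereas the gel asks whether that structure survives 2% SDS. It could also be a detergent-sensitive ordered polymer, and some prion-like proteins behave this way, or a passenger on membranes or RNA granules.

First exclude losing the polymers during preparation. Since the protein sediments, the clearing spin may have removed them. Run uncleared lysate, supernatant and resuspended pellet, each unheated and boiled for about 7 minutes, beside a known amyloid control, and include the wells in the transfer. Some amyloids enter the gel only after boiling, probably because heat fragments very large assemblies, so a smear in a boiled lane also counts, provided a heat-sensitive control collapses. In the same experiment, compare 0.1%, 0.5% and 2% SDS, and run a second gel with sarkosyl replacing SDS in the sample, gel and running buffer. A smear from the unheated pellet in 2% SDS means the spin was responsible, while one seen only in milder detergent indicates a less stable assembly. Native gels or sucrose gradients are the fallback if neither preserves it.

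Next, find out what holds it together. Repeat the sedimentation after separate treatments with 1% Triton, RNase A and 0.5 M NaCl. Release suggests membrane association, RNA dependence or electrostatic contacts, respectively. In cells, fusion of puncta and photobleaching recovery within seconds favor a liquid condensate, while little recovery suggests a gel or solid. Stress granule, P-body and chaperone markers help distinguish recruitment to an existing compartment from deposition of misfolded protein. Thioflavin staining would support amyloid, and is especially important if the smear appears only after boiling. I wouldn't rely on hexanediol sensitivity alone to establish liquidity.

Before investing much, check that the puncta persist near endogenous expression with a monomeric or small tag, because overexpression and sticky fluorophores can produce both observations. If your real question is whether it is a prion, test whether a brief pulse of overexpression creates a state that persists over many generations and, in yeast, transfers by cytoduction. A monomer-only gel doesn't rule that out.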